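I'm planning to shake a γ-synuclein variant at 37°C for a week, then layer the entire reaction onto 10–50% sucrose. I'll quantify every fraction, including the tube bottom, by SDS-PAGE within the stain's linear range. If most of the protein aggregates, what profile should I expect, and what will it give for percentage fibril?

Saturated bands would be the usual concern, but your linear-range measurements take care of that. I'm more interested in your reliance on a single separation. Species that travel together get entered under whichever name the experimenter expects. When antibody fragments are purified from bovine plasma, for example, similarly sized bovine light-chain species can sit inside the product's size-exclusion peak and pass for product.

Your equivalent of that peak is the 40–50% sucrose region. Expect plenty of protein there, but a fibril percentage that may be too high. The excess can approach a third of total protein, although the evidence comes mainly from one variant.

Dense oligomers can sink to the same 50% layer as fibrils, whereas they resist pelleting in sucrose-free buffer. So reserve some unspun reaction and spin the rest at 100,000g for 30 minutes. Divide supernatant concentration by total concentration to get s, and report fibrils as 100 × (1 − s) percent. Load that supernatant straight onto your gradient for four hours at 113,000g, with fresh monomer in a parallel tube. Whatever runs below the monomer zone counts as oligomer.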